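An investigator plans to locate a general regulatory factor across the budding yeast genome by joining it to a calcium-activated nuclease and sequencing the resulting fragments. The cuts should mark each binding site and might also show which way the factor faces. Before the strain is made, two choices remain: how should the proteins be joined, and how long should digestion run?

Join the factor to micrococcal nuclease through the 33-residue linker containing 3×FLAG. Although dropping FLAG to leave eight residues seems likely to focus cutting, it yields essentially the same pattern or, in bench experience, sometimes none.

Digest permeabilized cells at 30°C with 2 mM calcium, subtract an equally normalized free nuclear nuclease profile, and compare the flanks of strand-aligned motifs. One-sided cleavage reveals orientation, whereas symmetry leaves it undecided. Poor-motif peaks from prolonged digestion require independent validation, so take both sites and orientation from a sample stopped at about 30 seconds.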